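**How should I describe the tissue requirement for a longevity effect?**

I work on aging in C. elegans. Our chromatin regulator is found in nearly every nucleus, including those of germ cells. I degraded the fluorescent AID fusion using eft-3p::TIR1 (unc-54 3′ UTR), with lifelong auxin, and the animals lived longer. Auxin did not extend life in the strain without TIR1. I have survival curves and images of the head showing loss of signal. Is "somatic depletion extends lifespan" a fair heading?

**Best answer:** For now, write "depletion extends lifespan." Prolonged auxin with this driver can strip a target from the germ line as well, and germline changes can affect longevity. Head images say nothing about that. The unwanted depletion is documented for one target and is not seen consistently across labs, so look for it yourself.

The decisive images are of germ cells, under your lifespan dosing and at several ages. Locate the gonad midplane with an unrelated germline marker and average about three distal regions. Compute the retained fraction as (T − B)/(R − B). T is your test animal, B is an untagged animal with driver and marker, and R is a tagged animal without TIR1. Untreated siblings make a poor reference because they may be partly depleted, so measure them separately.

Repeat both imaging and survival assays with germline sun-1p::TIR1 and single-tissue drivers such as intestinal ges-1p. Longer life with sun-1p reveals a germline contribution. Your heading is justified if somatic depletion extends life with germline protein preserved. Back it up with tissue-restricted RNAi.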